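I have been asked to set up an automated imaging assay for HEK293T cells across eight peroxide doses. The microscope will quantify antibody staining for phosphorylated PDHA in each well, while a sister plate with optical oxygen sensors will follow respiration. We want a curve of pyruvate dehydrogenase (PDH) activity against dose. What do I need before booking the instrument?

Staining reports phosphorylation just as a blot does, so it has the same blind spot. Peroxide inhibits PDH in HEK293T cells through DLAT cysteine oxidation even while inhibitory phosphorylation declines and respiration climbs. My curve could point the wrong way.

Not every lab gets the same result, so I need my own check. At each dose, I'll pair staining with pyruvate-dependent NADH formation in mitochondrial lysates, adding 0.2 mM GNE-140 to suppress lactate dehydrogenase. Wherever activity sinks while staining fades or holds steady, I'll plot measured activity and examine DLAT oxidation.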